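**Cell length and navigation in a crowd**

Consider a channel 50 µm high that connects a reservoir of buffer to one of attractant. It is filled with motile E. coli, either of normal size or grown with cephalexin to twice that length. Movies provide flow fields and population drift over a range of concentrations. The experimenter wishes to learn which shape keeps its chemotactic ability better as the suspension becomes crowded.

Exclude adhesion before comparing shapes. Cephalexin elongation can greatly enhance clumping mediated by Antigen 43, even when solitary cells swim normally. Normalizing to dilute samples cannot correct this, because sticky encounters increase with concentration.

Examine both preparations by microscopy or settling at the greatest density and duration planned. Where Antigen 43 causes aggregation, prepare both lengths from a Δflu strain. Verify that the deletion preserves collective motion and chemotaxis in untreated cells, and that elongated mutants remain dispersed and swim normally.

Next, check the gradient with dye and measure volume fraction in the imaged region. At each density, calculate drift/(motile fraction × v₀²), using the swimming speed v₀ measured at that density. Divide by the dilute value for the same length.

Expect this coefficient to peak near a volume fraction of 0.01 and then fall steeply. In a channel this deep, dispersed longer cells should develop weaker collective flow and retain more chemotaxis. The generality of that pattern is uncertain, so confirm it across densities and heights in your strain.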